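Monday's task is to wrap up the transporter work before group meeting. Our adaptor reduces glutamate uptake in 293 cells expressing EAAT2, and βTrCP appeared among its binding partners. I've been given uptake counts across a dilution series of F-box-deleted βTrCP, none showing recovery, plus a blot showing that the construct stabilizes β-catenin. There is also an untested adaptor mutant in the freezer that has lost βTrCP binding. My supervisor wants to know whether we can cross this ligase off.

I should recommend knocking out both βTrCP paralogs and restoring them one at a time before we cross anything off. A dominant negative can leave a dependent target unrescued across a whole dilution series while working on a control. The β-catenin blot therefore cannot vouch for my uptake assay. This failure is documented only narrowly, so I can't put odds on it here.

First I'll recalculate the counts as uptake without adaptor over uptake with adaptor, matched within each treatment and, later, each line. A value of one means the adaptor does nothing. Matching matters because the construct could depress uptake by itself.

Next come MLN4924 and dominant-negative Cullin1. Relief with both would point to an SCF ligase.

Then I'll make the CRISPR double knockout, since knockdown or a surviving paralog could supply enough ligase. Our cells may have three or more gene copies, and I don't trust antibodies alone, so I'll sequence every allele and subclone mixed amplicons. Cells lacking βTrCP2 may grow poorly. If early cuts give no clones, my fallback is the WD40 region, with the risk of leftover activity.

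From that knockout I'll derive one stable βTrCP1 line and one stable βTrCP2 line. I can't assume they substitute for each other, given that Vpu mostly uses βTrCP2. I'm looking for a ratio that sinks toward one and climbs again on add-back, which would exclude a clonal accident. Overshoot is acceptable.

The freezer mutant goes into every line beside wild type. They should converge without βTrCP and separate when it returns. If both remain active, I'll suspect a second mechanism. If they remain different, the mutation may affect another interaction.

I also need known dependent and insensitive targets, an EAAT2 titration, and total protein alongside uptake, because preserved transporter isn't necessarily working transporter.

We cross βTrCP off only if suppression persists in a verified knockout where the dependent control is rescued. The opposite outcome would establish a requirement without proving direct ubiquitination.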